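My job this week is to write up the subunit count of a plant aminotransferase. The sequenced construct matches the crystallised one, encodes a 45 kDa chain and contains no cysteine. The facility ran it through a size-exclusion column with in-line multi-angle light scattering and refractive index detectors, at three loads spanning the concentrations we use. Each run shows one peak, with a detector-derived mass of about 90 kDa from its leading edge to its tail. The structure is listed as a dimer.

The usual approach is to divide the column mass by the chain mass and accept a match with the structure. Its flaw is that a mass inferred from elution position depends on shape and on dissociation during the run. A larger assembly can mimic the expected one, and a cysteine peculiar to one strain can make the published structure a poor guide.

My 90 kDa, however, comes from scattered light and measured concentration, so it does not depend on where the protein elutes. I can go through the rest using what I already have.

First, I consider the sequence. It is identical to the crystallised construct, so I am comparing the same variant.

Second, I consider the redox state. Without cysteines there can be no disulfide-linked building blocks, and a comparison with and without DTT would tell me nothing.

Third, I consider averaging. Light scattering averages species that elute together, but an exchanging mixture would normally show a mass that changes across the peak or with load. Mine stays at twice the chain mass throughout all three runs. There is no shifting population from which to fit a dissociation constant.

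Fourth, I do the division. Ninety divided by 45 is two, and the agreement with the crystal is meaningful because the solution mass stands by itself. Nothing here calls for mixture fitting of X-ray scattering curves or for predictions of other copy numbers. Some proteins simply hold one state.

Last, I write it up. I will state that this construct is a dimer by size-exclusion chromatography with multi-angle light scattering, and give the buffer, the absence of cysteines and the concentrations at the detector, since the column dilutes what is loaded. The claim will cover the range measured, which is the range we need. The paragraph can go to my colleagues today.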